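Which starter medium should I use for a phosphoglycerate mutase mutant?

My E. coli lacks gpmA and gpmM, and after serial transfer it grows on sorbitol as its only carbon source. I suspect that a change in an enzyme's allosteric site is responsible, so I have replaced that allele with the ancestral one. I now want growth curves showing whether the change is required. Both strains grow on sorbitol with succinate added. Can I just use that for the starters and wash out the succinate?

I would take the sorbitol out of the starters. Your edited strain may be one mutation away from using it well again, and there are often many ways to disable an allosteric site. Succinate lets every cell grow, but sorbitol can give those suppressors an advantage. They survive washing and then make the allele look unnecessary.

Substitute a carbon source that enters above the block by another route. Xylose plus succinate serves this purpose for enolase-deficient cells tested on glycerol, although the evidence covers only one background. A substitute might also reward your bypass, so compare a few. Pick the one with the least escape that supports both strains and leaves the parent able to grow on sorbitol.

Keep sorbitol off your recovery plates too. Grow roughly eight starters from separate verified colonies, alongside the parent, wash three times without carbon, and inoculate at OD600 0.01. Include supplemented wells to show viability, and follow individual curves for five days or longer. If a revertant grows, sequence the entire restored gene. If that is unchanged, retest isolates and sequence their genomes.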